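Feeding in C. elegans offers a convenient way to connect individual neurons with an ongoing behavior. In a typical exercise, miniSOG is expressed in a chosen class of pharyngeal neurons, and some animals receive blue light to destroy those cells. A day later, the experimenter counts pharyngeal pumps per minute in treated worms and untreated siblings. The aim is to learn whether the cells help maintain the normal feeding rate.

Establish that untreated carriers pump like transgene-free animals before using them as controls. Treated and untreated siblings share any harm done by the construct, so their difference can be zero even when the neurons are important. In touch neurons, miniSOG can impair crawling without activation. That finding varies among laboratories, and its reach into other cells is unknown, so each strain needs its own test.

Prepare four groups by exposing or withholding light from both carriers and noncarriers of the same background. Count pumps in settled, age-matched hermaphrodites on food. An eat-2 mutant shows whether the assay detects slow pumping.

The decisive quantity is the untreated carrier rate minus the untreated noncarrier rate, estimated with a confidence interval that includes plate and day variation. A deficit makes a negative ablation result inconclusive, however complete the killing. It does not itself implicate the neurons, since the insertion could be at fault, and independent or weaker lines are needed. When the baselines agree, take the change with illumination in carriers and subtract the corresponding change in noncarriers.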